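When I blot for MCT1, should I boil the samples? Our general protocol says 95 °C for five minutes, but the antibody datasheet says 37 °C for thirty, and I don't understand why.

Follow the datasheet and don't boil them. MCT1 has twelve transmembrane helices, and such hydrophobic proteins tend to aggregate at high temperature, even in SDS. The aggregates stick in the well or smear near the top of the gel, weakening your band. Your general protocol suits soluble proteins, whereas SDS and gentle warming are enough for MCT1.

1. Lyse on ice in RIPA with protease inhibitors, which matter more when you aren't boiling. Sonicate briefly if the lysate is viscous, then spin it clear.
2. Add Laemmli buffer to give 2% SDS and 50 to 100 mM fresh DTT.
3. Warm at 37 °C for thirty minutes, then spin briefly at room temperature, since SDS precipitates on ice.
4. Load about 20 µg on a 10% gel. Expect a band around 40 to 45 kDa, below the predicted 54 kDa, as membrane proteins often run fast.

If the band is poorly resolved, compare aliquots of one lysate at 37 °C for thirty minutes and 60 to 70 °C for ten. Actin and tubulin generally run fine without boiling, but if another target needs it, split the sample before heating. For anything you've already boiled, go back to the unheated lysate, because the aggregation rarely reverses.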